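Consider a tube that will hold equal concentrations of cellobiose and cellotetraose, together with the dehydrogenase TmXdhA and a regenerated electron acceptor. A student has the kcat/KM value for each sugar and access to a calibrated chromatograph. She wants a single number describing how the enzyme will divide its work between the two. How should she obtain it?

Competing sugars share the same free enzyme, E, so each disappears as dS/dt = −kES. Dividing the two equations cancels E. Integration gives k_long/k_short = ln(1−f_long)/ln(1−f_short), where f is fractional conversion.

Ideally this equals the kcat/KM ratio, but TmXdhA favors the longer chain beyond its separately measured constants. She should therefore measure both sugars and their acids in the working mixture near half conversion, with a dehydrogenase-free control and a cellotetraose-only reaction to exclude hydrolysis. If the ratios disagree beyond both errors, she should plan from mixture time courses.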